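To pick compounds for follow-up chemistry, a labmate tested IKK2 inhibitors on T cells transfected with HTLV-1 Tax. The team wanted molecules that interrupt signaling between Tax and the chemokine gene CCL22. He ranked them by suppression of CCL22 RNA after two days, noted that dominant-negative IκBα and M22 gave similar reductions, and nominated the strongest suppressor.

His winner may simply leave the least Tax. Because NF-κB sustains Tax protein in T cells, the compounds and both genetic controls can deplete it without much transcript change, even from an NF-κB-independent promoter. Findings vary between labs, so he should quantify Tax in each culture. Wherever it falls, he needs an uninhibited reference curve of CCL22 induction against Tax protein, made by lowering wild-type plasmid at fixed total DNA. Suppression well below that curve supports downstream action, provided the matched reference remains clearly induced.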